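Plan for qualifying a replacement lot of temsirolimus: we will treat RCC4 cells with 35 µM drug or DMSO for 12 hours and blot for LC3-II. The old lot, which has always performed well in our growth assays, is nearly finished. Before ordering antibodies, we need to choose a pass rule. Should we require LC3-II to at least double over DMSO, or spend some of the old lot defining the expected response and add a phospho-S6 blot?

An LC3-II band shows the balance between what autophagy makes and what it destroys, so an active mTOR inhibitor can weaken it. In RCC4 cells, 40 µM temsirolimus lowers LC3-II at 9–16 hours, probably through faster autophagosome clearance. Your conditions are close enough that the doubling rule could reject a good lot.

The second option is worth the drug it uses. Run the old lot against DMSO at 35 µM for 12 hours, each with and without chloroquine to show how blocking lysosomes changes the response. Blot for LC3-II, phospho-S6 and total S6. Read phosphorylation only in the lanes without chloroquine, which can partly restore it. If phospho-S6 persists, check the drug and dosing before going further.

Use at least three runs of the old lot without chloroquine to fix the direction and limits of the LC3-II change. Require a rise only if that lot reproducibly gives one. If it gives a fall, pass the replacement when its fall lies within your limits and phospho-S6 is lost with total S6 unchanged.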